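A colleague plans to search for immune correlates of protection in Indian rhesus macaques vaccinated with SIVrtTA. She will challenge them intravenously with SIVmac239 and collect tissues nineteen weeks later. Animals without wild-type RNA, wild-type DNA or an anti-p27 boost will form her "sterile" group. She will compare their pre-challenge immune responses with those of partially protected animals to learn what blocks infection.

Her sterile group may include animals that were infected and then controlled the virus. Lymph node CD8+ responses to challenge-specific Nef occur even among vaccinees meeting her criteria. Anecdotally, protected SIVrtTA vaccinees can also show diffuse splenic Nef staining.

She should add unchallenged SIVrtTA vaccinees, necropsied at the same time after vaccination, and test their tissues blind beside those of her challenged animals and naive and wild-type-infected controls. Spleen is stained with KK77. Live mesenteric node cells get 14 hours with challenge-specific Nef 15-mers (11-residue overlap, 5 µg/ml), followed by staining for IFN-γ, TNF-α, IL-2 and IL-17. A CD8+ cytokine combination counts when it exceeds 0.01% after subtraction of medium-only background.

Is this certain to give her cleaner groups? No. Cross-reactivity has not been excluded, the staining is unquantified, and the T cell assay does not separate complete from partial protection.

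She should therefore regroup only if the staining is confined to challenged animals, trying an intermediate group for those that stain. Animals with only a T cell response stay where they are, with the response reported.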